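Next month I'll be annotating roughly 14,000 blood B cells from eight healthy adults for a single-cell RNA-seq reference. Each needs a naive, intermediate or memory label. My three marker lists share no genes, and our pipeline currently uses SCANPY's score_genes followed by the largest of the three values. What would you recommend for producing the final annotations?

Use Adjusted Neighborhood Scoring (ANS), with all eight donors scored together. With score_genes, the memory signature can come first in naive, intermediate and memory cells alike, even though your lists share no genes. Its controls come from expression bins, and the highest bin covers such a broad range that abundant markers get mismatched controls. Each list ends up with a different baseline.

Begin with the combined, log-normalized B cell matrix. Run ANS with 100 controls per marker, which excludes any markers among the 50 most expressed genes. Each remaining marker gets controls that closely match its average expression. A cell's score is the average of marker expression minus mean control expression, and the three resulting scores have comparable ranges.

If your pipeline must retain score_genes, first remove markers among your dataset's 100 most expressed genes. That gives similar accuracy for B cell states, whereas removing just the top 50 or the entire top bin works less well. Otherwise, switch to ANS and annotate each cell by its largest score.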